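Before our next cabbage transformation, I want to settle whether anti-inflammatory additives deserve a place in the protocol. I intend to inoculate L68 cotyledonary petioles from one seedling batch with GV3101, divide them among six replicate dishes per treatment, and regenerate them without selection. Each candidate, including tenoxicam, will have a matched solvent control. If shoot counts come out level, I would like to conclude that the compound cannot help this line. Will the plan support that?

The natural first move is to dose the co-cultivation or shoot medium, but that would make me reject something useful. Here, 50 µM tenoxicam gives no gain at either stage, yet gives about 40% more shoots when the donor seedlings germinate on it. I therefore need to split the seed, sowing on tenoxicam or solvent for 4–5 days and omitting both afterwards. Recovery will be partial, so I'll also tune NAA on inoculated explants. I'll count independent transgenic shoots alongside totals, and keep tenoxicam if it beats solvent on transgenics.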